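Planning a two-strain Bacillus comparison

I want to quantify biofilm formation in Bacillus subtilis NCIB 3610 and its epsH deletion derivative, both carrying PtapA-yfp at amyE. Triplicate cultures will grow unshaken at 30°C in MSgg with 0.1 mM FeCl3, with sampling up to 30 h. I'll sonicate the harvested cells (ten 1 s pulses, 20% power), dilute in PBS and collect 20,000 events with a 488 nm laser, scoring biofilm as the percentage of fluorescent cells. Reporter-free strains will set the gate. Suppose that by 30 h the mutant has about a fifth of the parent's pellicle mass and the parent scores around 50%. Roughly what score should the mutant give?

Scaling the parent's score by pellicle mass would give about 10%, but that requires the fraction of fluorescent cells to track the amount of biofilm built. PtapA-yfp reports transcription of the tapA-sipW-tasA operon, controlled by Spo0A, SinI and SinR. EpsH is a glycosyltransferase needed downstream of that decision, to make the exopolysaccharide. Deleting it prevents assembly of a sound pellicle while leaving the switch that activates the reporter intact. A mutant cell can therefore be bright while contributing almost nothing to a biofilm. A percentage of 20,000 events also contains no information about total mass.

For the score to reach 10%, the deletion would have to cut the proportion of expressing cells fivefold. The likely feedback runs the other way. Accumulating matrix normally helps cells turn down matrix genes and proceed to sporulation, so matrix-deficient cells tend to remain in the expressing state longer. Stable YFP also keeps cells positive after transcription has declined.

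A second concern is that mutant cells beneath the surface receive less oxygen, which could slow YFP maturation or alter differentiation. This might lower the score somewhat, particularly if the whole culture is harvested. However, maturation needs little oxygen and resumes during handling in aerated PBS, so it is unlikely to produce a fivefold fall.

The mutant should score roughly as high as the parent or higher, with 50–80% as a rough estimate, despite having a fifth of the pellicle mass. Read as biofilm formation, the assay would miss the defect or even rank the mutant above the parent. Biofilm should instead be quantified by pellicle dry mass, supported by photographs, with the cytometry reported separately as the percentage of cells expressing the tapA reporter.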